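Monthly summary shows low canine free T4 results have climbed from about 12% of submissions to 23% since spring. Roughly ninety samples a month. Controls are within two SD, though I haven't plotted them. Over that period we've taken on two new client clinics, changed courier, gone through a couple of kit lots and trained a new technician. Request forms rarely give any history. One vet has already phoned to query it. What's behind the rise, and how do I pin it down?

My best bet is a downward shift with one of the kit lots, closely followed by a different mix of patients from the new clinics. Controls can sit within two SD while consistently running low, and a small bias pushes many borderline dogs under the cutoff. Going from 11 to 21 low results could be chance in one month, but is unlikely to be if sustained.

Start by plotting controls, especially the low one, and patient results by date, marking each change. Then recalculate the percentage low for established clinics alone, and split it by lot and technician. That should take an afternoon.

A step down across all clinics at a lot change points to reagent or calibration, even if controls look steady, since they don't always behave like dog serum. Run about twenty frozen sera from before the rise, favouring those near the cutoff, on the current lot and any in-date old stock. If they read consistently lower, recalibrate and ask the manufacturer for another lot.

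If established clinics are still near 12%, the new ones explain it. Ring and ask whom they test, because sick dogs, sighthounds, phenobarbital, steroids or submitting only after a low total T4 all increase low results. The assay then needs no fix, but add tick boxes for illness and medication to the form. How often sick dogs with low total T4 also read low on free T4 varies widely between laboratories, even by dialysis, so use those forms to check your own rate.

If low results follow the technician, have two people run the same samples, watch pipetting, timing and temperature, and retrain as needed. The courier is least likely, as warm or slow transport tends to raise free T4, particularly by dialysis.

Should nothing stand out, send twenty split samples to an outside laboratory, ideally for both your method and equilibrium dialysis. Meanwhile, tell the vet you are checking, offer a retest (two to four weeks after discharge if the dog was acutely ill), and advise against treating on low free T4 alone. If you confirm a bias, review borderline results since it began and contact those clinics, as some dogs may now be on unnecessary levothyroxine.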